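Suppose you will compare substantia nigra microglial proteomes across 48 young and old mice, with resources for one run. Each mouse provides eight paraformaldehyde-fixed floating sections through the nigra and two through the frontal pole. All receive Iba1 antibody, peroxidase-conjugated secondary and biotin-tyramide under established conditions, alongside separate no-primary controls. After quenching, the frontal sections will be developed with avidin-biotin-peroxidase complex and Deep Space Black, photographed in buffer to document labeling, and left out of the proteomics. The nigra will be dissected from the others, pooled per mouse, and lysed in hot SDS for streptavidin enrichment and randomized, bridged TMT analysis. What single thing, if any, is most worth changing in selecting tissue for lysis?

Let's start with what reaches the lysis tube. We need nigral proteins carrying accessible biotin, in tissue that hot SDS can extract. Chromogenic development could compromise both, since avidin complexes occupy biotin and the insoluble deposit can trap protein. But only the frontal sections are developed, and they are excluded, so none of that touches our samples.

Next we ask whether the frontal pole can stand in for the nigra. It would be a poor quantitative proxy, because microglial density and ageing responses vary by region. Here, though, it only documents that labeling worked in each mouse, under conditions that are already established. Developing a nigral section instead would spend an eighth of our scarce target tissue for little extra assurance.

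Can we find the nigra without a stain? Mice lack the conspicuous neuromelanin that outlines it in humans, but the cerebral peduncle and medial lemniscus provide usable landmarks at either age. An Iba1 stain would not draw a sharp anatomical border anyway, and pooling eight sections reduces the influence of any one imperfect cut. Since we pool within each mouse, the animal remains our replicate.

Old tissue could also bring more background. Lipofuscin autofluorescence would matter if we selected cells or regions by fluorescence, which we don't. Endogenous biotinylated proteins, residual peroxidase activity and nonspecific bead binding can contribute, but those are what the no-primary controls reveal. Age-related changes in Iba1 or microglial abundance may affect yield and interpretation, though choosing sections by staining intensity would only add selection bias. Randomization and bridging address the separate problem of spreading 48 mice across TMT sets.

Even with only one run available, none of these risks justifies changing the tissue selection. We should dissect and pool the undeveloped nigral sections as planned.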